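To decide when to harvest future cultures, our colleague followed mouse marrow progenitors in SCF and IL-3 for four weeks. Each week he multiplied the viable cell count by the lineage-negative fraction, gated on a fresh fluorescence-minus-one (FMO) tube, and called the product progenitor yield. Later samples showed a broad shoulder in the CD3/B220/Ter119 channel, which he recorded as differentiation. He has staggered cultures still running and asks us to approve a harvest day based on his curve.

Mast cells accumulate in IL-3 cultures and bind antibodies nonspecifically, producing a broad, dim population even after Fc blocking. They can be absent at one week, make up around a fifth at two, and dominate by three or four. An FMO lacks the lineage antibodies and cannot show this binding, so his shoulder may contain no lymphoid or erythroid cells at all.

His curve thus has two faults that grow with time. Mast cells above the gate are counted as lineage-positive, while those below it are counted as progenitors. He should remeasure before choosing a day.

1. He should add FcεRIα in a separate channel, since mast cells can resemble c-Kit+Sca-1+ progenitors, and include CD11b and Gr-1 for myeloid cells.
2. At every age, he needs a full stain, an FMO, and a complete panel in which controls matched for isotype, fluorochrome and concentration replace the lineage antibodies.
3. All three should receive heparin with Fc block before staining, with one additional isotype tube left without heparin. The dose is the lowest that brings isotype staining near the FMO without weakening fresh marrow positives.
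4. Most importantly, the boundary goes above the dim population in the identically treated isotype tube, for instance at the 99.5th percentile. This applies even without heparin. Where the two controls agree, the FMO suffices.
5. The artifact equals the isotype percentage above the FMO boundary minus the FMO percentage there. It should be mostly FcεRIα-positive and shrink with heparin. Otherwise, he should examine dead cells, antibody excess and compensation.
6. Fresh marrow positives must still clear the boundary, and other dim channels need their own isotypes.
7. He should plot lineage-negative FcεRIα-positive and FcεRIα-negative counts separately, choosing the harvest day from the latter, which include the progenitors.

The supporting evidence is qualitative and the settings are only suggestions, so he should not skip steps 5 and 6.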